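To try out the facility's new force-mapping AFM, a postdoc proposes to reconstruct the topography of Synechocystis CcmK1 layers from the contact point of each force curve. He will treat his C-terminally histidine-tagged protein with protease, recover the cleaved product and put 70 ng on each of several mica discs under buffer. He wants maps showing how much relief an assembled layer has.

The protease step works against him, whatever the imaging mode. On mica, tagged CcmK1 makes adjoining concave patches at this loading. The cleaved product assembles only with magnesium and some eight times as much protein, and yields flat layers. Whether the tag adds curvature or direct contact with mica removes it remains open, so his maps should be labelled by construct and surface. I recommend skipping the protease and adsorbing 50–100 ng per disc from 2 μL of 10 mM MES at pH 6.5, containing 300 mM NaCl but no magnesium.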